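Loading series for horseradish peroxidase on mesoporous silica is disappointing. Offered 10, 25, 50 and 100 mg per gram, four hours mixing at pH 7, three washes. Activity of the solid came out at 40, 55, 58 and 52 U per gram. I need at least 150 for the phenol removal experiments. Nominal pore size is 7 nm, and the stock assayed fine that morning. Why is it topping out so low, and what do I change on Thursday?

My best bet is that peroxidase is clogging the pore entrances, since 7 nm is tight for this glycoprotein. Slow substrate diffusion and inactivation on silica come next.

Before Thursday, measure any saved supernatants and washes at 403 nm, and assay a gently crushed sample. Low uptake suggests poor access or weak binding, while enzyme in the washes confirms weak binding. Higher activity after crushing means you need finer particles. Good uptake without that improvement suggests inactivation.

On Thursday, offer 25 mg/g at pH 5, 6 and 7, since lower pH should strengthen binding, and compare silica with 15 to 30 nm pores if available. For leaching or inactivation, try aminopropyl silica with glutaraldehyde. Failing that, triple the dose of your 55 U/g material, if the phenol experiments allow it.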